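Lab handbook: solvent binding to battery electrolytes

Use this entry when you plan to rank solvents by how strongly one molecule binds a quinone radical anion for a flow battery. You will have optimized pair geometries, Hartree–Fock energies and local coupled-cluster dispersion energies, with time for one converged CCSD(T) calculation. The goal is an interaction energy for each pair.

1. Add dispersion from quasi-restricted orbitals to the counterpoise-corrected unrestricted Hartree–Fock (UHF) interaction energy. Only dispersion needs a restricted determinant, and reusing its energy can cost accuracy.
2. Inspect ⟨S²⟩ for the anion and complexes. Strong contamination can make UHF worst, though evidence is slim, so it calls for restricted totals too.
3. Always compare UHF, restricted open-shell and quasi-restricted totals with CCSD(T) on one representative pair. UHF's advantage holds for halobenzene cation–water complexes but isn't established for anions.
4. Keep UHF if adequate, switch if another reference is clearly closer, and use DLPNO-CCSD(T) if all miss.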